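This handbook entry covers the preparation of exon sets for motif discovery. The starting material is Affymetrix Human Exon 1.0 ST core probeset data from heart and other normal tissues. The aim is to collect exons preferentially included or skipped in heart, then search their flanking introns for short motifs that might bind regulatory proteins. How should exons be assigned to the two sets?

The customary route uses IterPLIER for genes and PLIER for exons, adding 16 before logs, and it largely sorts exons by gene expression. About 90% of significant exons in up-regulated genes come out skipped, and about 95% in down-regulated genes come out included. Motifs enriched in such sets could merely mark heart-expressed genes.

1. Summarize genes and exons with RMA and use the log2 values without an offset. This is the step that removes the skew, which survives the filtering of weak signals.
2. Subtract gene log2 change from exon log2 change, heart versus other tissues, to obtain the splicing index.
3. Correlate the index with gene change to verify that the two are separated. Look for a value within about 0.1 of zero, whatever its p-value.
4. Tally skipped and included calls for each gene direction. Expect ratios between roughly 30:70 and 70:30, possibly with fewer calls overall.
5. Test candidates from both sets by RT-PCR, because balanced sets can still contain wrong calls.

Start the motif search with the RMA sets once they pass these checks.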